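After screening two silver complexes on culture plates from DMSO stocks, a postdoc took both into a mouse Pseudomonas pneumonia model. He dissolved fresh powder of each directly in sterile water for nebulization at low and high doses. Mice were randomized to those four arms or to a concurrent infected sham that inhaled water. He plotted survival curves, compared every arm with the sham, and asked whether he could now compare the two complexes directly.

He can. The concern in comparisons like this arises when animals inhale DMSO along with the drug, usually because one candidate will not dissolve without it. There are indications, though no firm proof, that the solvent can strip away much of a silver compound's benefit at high doses. Giving it to everyone would not cancel that effect. One would then keep soluble compounds in water, match a sham to each vehicle, and add arms linking the two vehicles.

His DMSO was confined to the plate screen. The mice received fresh powder dissolved in water, so the single water sham is the correct reference for all four arms, and extra solvent groups would waste animals.

He should finish the usual analysis. For each arm, he should report survival minus sham survival at the planned endpoint, with a confidence interval. He can then compare the complexes at matching doses by log-rank tests, allowing for multiple comparisons, and read the dose responses as they stand, within the precision his group sizes permit.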